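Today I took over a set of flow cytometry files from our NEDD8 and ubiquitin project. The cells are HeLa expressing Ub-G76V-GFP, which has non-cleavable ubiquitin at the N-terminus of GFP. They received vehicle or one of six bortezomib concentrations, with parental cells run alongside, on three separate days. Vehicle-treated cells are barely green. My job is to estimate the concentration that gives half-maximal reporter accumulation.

These signals arise because the cell continually makes the reporter and the proteasome continually destroys it. Little is present at rest, and inhibition lets it build up. Reading fluorescence as abundance requires that the accumulating protein actually glows.

I know of a design where that fails. Non-cleavable NEDD8 joined straight onto GFP's N-terminus gives very little light in mammalian cells, so it needs a spacer and a check of fluorescence against protein. But the modifier in these files is ubiquitin. Ub-G76V-GFP is an established fluorescent reporter, and its faint baseline is what rapid degradation should produce. I have no reason to rebuild it or hold up the analysis.

I will gate live single cells identically across samples, take the mean GFP signal, and subtract the parental background. For each day, I will fit a four-parameter logistic curve against log concentration, checking that the top doses reach a plateau without extensive cell death. Then I will report the geometric mean of the three midpoints and their spread as the EC50 for reporter accumulation.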